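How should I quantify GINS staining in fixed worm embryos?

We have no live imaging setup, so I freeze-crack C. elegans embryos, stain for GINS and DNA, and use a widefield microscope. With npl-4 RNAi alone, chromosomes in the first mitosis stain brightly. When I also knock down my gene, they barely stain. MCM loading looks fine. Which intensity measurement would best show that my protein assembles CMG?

Best answer: Collect younger embryos, fixed just after meiosis II, and leave out the npl-4 RNAi. No measurement of your mitotic slides will settle this, because losing a helicase activator such as SLD-2 also leaves little CMG at mitosis.

Replication starts on chromosomes still compact from meiosis, and unwinding opens them. They stay compact longer whether CMG is missing or merely inactive, which lets you see what is bound.

Find the female pronucleus beside the polar body, and divide chromosomal GINS intensity by nucleoplasmic intensity. Set cutoffs using untreated embryos, cdc-45 RNAi for failed assembly, and an mcm-10 deletion for delayed activation, all stained together. Fixed samples give no direct timing, so stage them by pronuclear size and position, and look for chromosomes that remain condensed when matched untreated ones have opened.

If those chromosomes lack GINS, despite normal licensing and nuclear GINS, infer an assembly defect. If they retain it, suspect activation and stain for CDC-45 too. Staging from snapshots is rough, so borrow a live microscope if the delay looks marginal.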